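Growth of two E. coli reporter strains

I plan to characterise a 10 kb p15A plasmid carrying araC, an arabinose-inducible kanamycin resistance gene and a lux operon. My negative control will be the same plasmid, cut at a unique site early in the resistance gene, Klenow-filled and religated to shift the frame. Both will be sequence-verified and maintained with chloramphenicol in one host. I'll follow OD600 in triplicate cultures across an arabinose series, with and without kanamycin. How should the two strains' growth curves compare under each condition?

The two strains should grow alike without kanamycin and separate when both kanamycin and arabinose are present, because only the intact gene can supply resistance.

Could the frameshift make the control a poor match by changing copy number or burden? Filling in a site typically adds two to four base pairs to a 10 kb plasmid and leaves the p15A origin untouched, so there is little reason for copy number to shift. Both strains also carry araC, lux and chloramphenicol resistance. The control is spared making one modest-sized enzyme, and even if its early stop reduced expression of any cotranscribed lux genes, the saving on this fairly low-copy plasmid should be small. At most, I would expect a slight growth advantage at full induction, which your kanamycin-free cultures will measure. That could neither mimic nor hide the difference between growing and being killed.

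The straightforward prediction therefore holds. Without kanamycin, the curves should nearly overlap at each arabinose concentration, with any effect of the sugar itself shared by both. With kanamycin and no arabinose, neither should grow appreciably, although promoter leak may allow the intact strain some delayed growth at a low drug dose. As arabinose rises, the intact strain should show shorter lags and faster growth, approaching its drug-free curve once resistance is sufficient. The frameshifted control should stay near its starting OD600 across the whole arabinose series in kanamycin.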